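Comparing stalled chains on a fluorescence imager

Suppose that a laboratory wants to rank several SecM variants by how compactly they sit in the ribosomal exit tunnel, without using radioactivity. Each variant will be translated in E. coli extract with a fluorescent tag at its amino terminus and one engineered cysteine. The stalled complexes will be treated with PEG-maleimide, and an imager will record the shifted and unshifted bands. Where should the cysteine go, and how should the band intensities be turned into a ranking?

Move the cysteine through a series of positions in every variant, and rank the variants by where labelling drops below their own plateau. The plateau is the level at which labelling settles outside the tunnel, and it differs between SecM constructs. An extended chain can level off at roughly a quarter labelled while a compact one reaches nearly half. At 35 residues from the P-site and beyond, calling the less labelled chain more compact can therefore reverse the answer, however the bands are imaged. Raw values at 25 and 30 still order compact and extended chains correctly. A low plateau is no proof of extension, since some compact chains label just as weakly at an exposed site.

The following procedure is recommended, though it has not been formally tested against single-position readings.

1. Make six versions of each construct, with a single cysteine 45, 40, 35, 30, 25 or 20 residues from the P-site. Include known compact and extended references and a cysteine-free control.
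2. If any construct cannot arrest, truncate all the mRNAs at the arrest site, without a stop codon.
3. Isolate the ribosome complexes and label them with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench with 100 mM DTT for ten minutes.
4. Run the gel and calculate the labelled fraction as shifted signal divided by the sum of shifted and unshifted signal.
5. Establish each plateau from positions 45 and 40, run together in triplicate. Go further out if labelling is still rising, and troubleshoot the reaction if everything is near background.
6. Read each profile inward until labelling falls sharply and stays low. Half the plateau is a conventional first choice of cut-off.

A drop further from the P-site means that more residues fit inside the tunnel. Rank the variant whose drop lies furthest out as the most compact.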